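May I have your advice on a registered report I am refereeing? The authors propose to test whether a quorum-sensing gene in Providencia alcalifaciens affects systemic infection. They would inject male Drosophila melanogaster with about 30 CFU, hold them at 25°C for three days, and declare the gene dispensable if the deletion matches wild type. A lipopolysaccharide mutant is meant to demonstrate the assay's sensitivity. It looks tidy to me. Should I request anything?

Request a second comparison slightly below the fully lethal dose, with viable counts matched between strains. The lipopolysaccharide control can demonstrate sensitivity only to its own defect. In this very host and species, about 30 CFU is known to miss a mutant that, at about 10 CFU, kills later and less often than wild type. The evidence may extend no further than one mutant of one strain, but it shows that their inference can fail.

Ask them to try about 10 CFU and to go lower if wild type leaves no survivors. Groups should exceed 50 flies and include buffer-injected animals. Follow-up should run to about four days, with counts every 2–6 hours and log-rank comparisons.

Have them commit to the interpretation now. A difference only at the lower dose counts as attenuation if it recurs with same-day injections and plated, matching inocula, and it belongs to the gene only after complementation. Overlap throughout supports "no difference detected at the doses tested". Recommend revision, with the added dose as a condition of acceptance.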